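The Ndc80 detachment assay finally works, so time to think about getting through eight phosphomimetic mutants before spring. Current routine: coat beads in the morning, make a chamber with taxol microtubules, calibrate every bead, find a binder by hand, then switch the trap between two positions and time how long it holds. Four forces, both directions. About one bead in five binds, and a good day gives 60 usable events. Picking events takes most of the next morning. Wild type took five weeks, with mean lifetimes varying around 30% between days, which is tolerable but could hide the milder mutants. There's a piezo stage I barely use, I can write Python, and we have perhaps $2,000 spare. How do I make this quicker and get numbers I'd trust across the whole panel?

I'd shrink the design first, then automate. Screen all eight mutants at one force in both directions, choosing the force where wild type holds for a second or two. Reserve full curves for two or three interesting ones, including a mild mutant in case its force dependence differs.

Run wild type every day alongside two blinded mutants in separate lanes, varying the order, and compare lifetime ratios within days. Sixty events split eight ways gives roughly 35% error per mean, so your daily scatter could be mostly counting noise. About 200 events per construct and direction gives 10% error on a ratio, enough to detect differences around 30%. Spread those over at least three days and many beads.

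Next, script the piezo to sweep the bead along the microtubule, detect binding, apply load and repeat, abandoning beads after about 30 seconds without binding. Automate event picking too, validating against your hand-picked wild type and treating unfinished holds as censored. Calibrate a few beads per chamber at fixed height, keeping a short baseline for every bead.

Trap jumps can create directional asymmetry, possibly because sudden loading alters the bond. Ndc80 may be unaffected, but before screening, ramp the same wild-type prep with the piezo at about 5 pN/s, keeping attachments that start at zero force. Convert ruptures to off-rates (Dudko-Hummer-Szabo) and overlay your jump rates for each direction. If they disagree, screen with ramps.

Keep binding at one in five, since that favours single molecules. Spend the money on uniform beads, multilane chambers and a second prep of key proteins, frozen in single-use aliquots. Try the strongest phosphomimetic early, as it may need a lower screening force.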